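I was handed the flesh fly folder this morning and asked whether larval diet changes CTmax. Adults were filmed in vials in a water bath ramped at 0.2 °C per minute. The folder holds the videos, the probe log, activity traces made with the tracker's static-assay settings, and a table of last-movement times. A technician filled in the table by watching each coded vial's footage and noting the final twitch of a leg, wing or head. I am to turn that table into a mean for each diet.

My first thought is to check where the times came from, given the warming bath and the static settings. When software picks the last signal above a borrowed threshold, a bubble or drifting speck after coma can become the endpoint. On a ramp, that can push CTmax upward, even if the same software scores constant-heat knockdown early.

These times, though, came from a person watching the flies' bodies. The tracker's threshold played no part in the table, so its false detections cannot have delayed any entry. I have no reason to call these values inflated on that account, and I don't need blank ramps or a new threshold to answer the question.

I will do the ordinary analysis. I'll match each time to the probe log and take the measured temperature as that fly's CTmax. Then I'll decode the vials, calculate a mean and confidence interval for each diet, and compare the diets, allowing for bath run if there was more than one. My methods paragraph will say that last movement was scored by eye from video.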